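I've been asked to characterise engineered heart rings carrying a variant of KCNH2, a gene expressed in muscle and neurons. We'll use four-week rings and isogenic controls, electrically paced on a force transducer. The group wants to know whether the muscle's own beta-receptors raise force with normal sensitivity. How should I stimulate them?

Bath isoprenaline is the obvious choice, though it means testing a tissue without its natural partner. That can hide a defect if the partner supplies the provocation. It matters for rhythm: KCNH2 variants can make sympathetic neurons hyperactive, and activating them provokes irregularity that resists propranolol, whereas isoprenaline steadies the beat. For that question I'd fuse on mutant sympathetic organoids and analyse the first 30 seconds of 30 µM nicotine under 100 nM atropine.

But my question is about the muscle's receptors. Neurons with this variant may well misbehave, yet that can't change how these rings respond to a known agonist concentration. I'll run cumulative isoprenaline curves on neuron-free rings and compare half-maximal concentrations.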